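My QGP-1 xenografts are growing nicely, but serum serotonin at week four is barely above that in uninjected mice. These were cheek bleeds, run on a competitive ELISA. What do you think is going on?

My best bet is that platelet serotonin is hiding the tumor's contribution. Mouse platelets carry a lot of serotonin and release it during clotting, so normal serum already contains micrograms per mL. Cheek bleeds add scatter through variable platelet activation and clotting.

I'd consider these causes, in order:

- The platelet background is too high. Switch to urinary 5-HIAA normalized to creatinine, or plasma 5-HIAA. These also capture serotonin that has been metabolized, which serum serotonin misses.
- The tumors make little serotonin. QGP-1 output can vary with stock and passage, and good growth doesn't guarantee secretion. If production has dropped, return to an authenticated early passage and confirm secretion before implanting.
- The samples are outside the ELISA's useful range. Competitive curves flatten at high concentrations, compressing real differences. Rerun a few sera at further dilutions of 1:5 and 1:20, and use readings near the middle of the curve.

Check where your existing ODs fall on the curve today. Then collect urine from about five mice per group on three consecutive mornings, pooling by mouse. Take one or two tumors as well, snap freezing half for serotonin content and fixing half for TPH1 and serotonin staining.

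Raised urinary 5-HIAA means the model works and serum was the wrong readout. Serotonin-rich tumors with normal urine suggest that output is still too low to show systemically, so sample later if your tumor limits allow. However, 5-HIAA can miss serotonin excess in some mouse liver tumor models. That may not apply to QGP-1, so check by comparing serotonin/creatinine in 24-hour urine with controls. If the tumors contain little serotonin, test 24 to 48 hour conditioned medium from your cells. Include a medium-only blank, because fetal bovine serum contains serotonin.

If you need circulating serotonin itself, take a clean terminal draw into EDTA with prostaglandin E1 and promptly spin twice for platelet-poor plasma. Cheek bleeds activate too many platelets for this.

Should output remain too low, I'd try BON-1 cells, whose intrasplenic liver metastasis model is established for carcinoid syndrome.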